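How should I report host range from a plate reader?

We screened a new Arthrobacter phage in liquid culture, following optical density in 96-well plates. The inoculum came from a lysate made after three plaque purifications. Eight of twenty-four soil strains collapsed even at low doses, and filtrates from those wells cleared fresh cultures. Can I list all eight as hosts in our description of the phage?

List them as susceptible to the lysate, with purity unconfirmed, until you have checked what that lysate contains. Plaque purification sometimes leaves two unrelated phages together, and a well will collapse if either can grow in it. Transferring filtrate supports replication but does not identify what replicated. More growth curves would have the same blind spot.

Send the actual inoculum for sequencing and request a de novo assembly with all contigs retained. Inspect each well-covered one, since keeping only the largest could discard a second genome. Also obtain electron micrographs and plot head sizes and tail lengths before taking means. Measure entire tails, as contracted sheaths can mimic another particle type.

Should two genomes and two distinct tail classes turn up, find the tape measure genes. A gene about twice as long should correspond to a tail about twice as long, which gives a provisional assignment.

Then plate the inoculum on the eight strains and identify plaques by genome-specific PCR, checking uninfected lawns alongside. A single genome, uniform particles and matching plaques justify your host list, although a rare contaminant could still go unseen.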